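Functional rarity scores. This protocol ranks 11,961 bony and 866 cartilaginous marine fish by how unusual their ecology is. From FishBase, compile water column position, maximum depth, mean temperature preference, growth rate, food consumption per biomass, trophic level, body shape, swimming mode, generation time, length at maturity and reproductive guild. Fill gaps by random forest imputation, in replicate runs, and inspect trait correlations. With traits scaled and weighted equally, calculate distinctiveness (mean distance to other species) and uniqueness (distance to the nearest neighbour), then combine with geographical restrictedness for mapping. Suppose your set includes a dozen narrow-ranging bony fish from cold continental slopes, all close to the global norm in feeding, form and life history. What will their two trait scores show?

Let's start with what enters the distances. Range size doesn't, so being narrow-ranging adds nothing to either trait score. Our dozen fish differ from the norm mainly in depth and temperature. Since those describe where a fish lives, could they make an ordinary slope species look functionally exceptional?

We can size that roughly. With eleven standardised traits, the average squared distance between two species is about 22, while a perfectly central species averages about 11. Moving it two standard deviations in both depth and temperature adds 8, bringing us to 19, which is still ordinary. The figures change with a mixed-trait metric such as Gower's, but those traits still carry only two elevenths of the weight. They would need to be extreme to dominate, and cold slopes hold many fish species. Their correlation counts habitat somewhat twice, but our estimate already includes both shifts.

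For uniqueness, we need just one similar species to make the distance small. These twelve have each other, as well as other slope fish.

So we expect unremarkable distinctiveness, modestly above that of otherwise similar warm, shallow species, and low uniqueness. Their narrow ranges will register separately in restrictedness, making them geographically rare but functionally ordinary.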